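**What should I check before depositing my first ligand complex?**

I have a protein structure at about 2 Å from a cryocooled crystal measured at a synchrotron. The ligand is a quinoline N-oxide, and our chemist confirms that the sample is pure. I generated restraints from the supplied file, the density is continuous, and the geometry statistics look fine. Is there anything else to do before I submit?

**Best answer**

Yes, let the map tell you which atom the oxygen is bonded to. In this class of compound it can move from nitrogen to a ring carbon, apparently during data collection. Photochemistry favors the 2-quinolone as the product. Purity says nothing about events after the drop was set, good geometry mostly reflects your restraints, and both isomers can occupy continuous density.

Since you have already built the ligand, take it out along with the site waters and calculate a simulated-annealing omit map. Next time, inspect the difference map before building. Use the substituents and fused-ring shape to fix the orientation, and eliminate the flipped alternative.

Now comes the decisive part, which is finding the oxygen density. Cross-check it against your existing difference map. If the modeled oxygen has only a negative peak, suspect loss. If there is also a positive peak 1.2–1.4 Å from an adjacent carbon, suspect migration.

Should migration look credible, give each isomer its own restraints and use the same refinement protocol. N–O should be around 1.30 Å and lactam C=O around 1.24 Å. Prefer the model with cleaner local difference density, an oxygen B-factor in line with the ring, and sensible hydrogen bonds, remembering that the quinolone has an NH donor. Don't choose by R-free, and don't model both unless both oxygen sites show density.

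There is little evidence on how common this is, and radiation's role is inferred. You can probe it with maps from early and late frames, given adequate completeness. A signal that grows with dose implicates X-rays, while a steady one cannot exclude rapid or earlier conversion. Unexposed crystals can be examined by chromatography, but intact mass won't distinguish the pair.

Submit the species your density supports, using its own chemical definition, and list both what you added and what you modeled. Never explain the original compound's potency through a migrated oxygen's contacts. Oxygen density on nitrogen means your N-oxide stands. If the map won't resolve the question, submit the supplied compound and state that limitation.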